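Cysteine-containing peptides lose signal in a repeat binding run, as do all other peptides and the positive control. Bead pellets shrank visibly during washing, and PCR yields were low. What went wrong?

You most likely lost beads during washing, and the captured peptides went with them. That explains the shrinking pellets, low PCR yields and failed positive control. Since every peptide fell, there's no reason to blame the cysteines.

The likely causes, in order, are:

1. Beads were aspirated. Leave magnetic beads on the magnet for about two minutes, or until the liquid clears, then pipette slowly from the opposite side, leaving 5 to 10 µL. On a washer, raise the tips and slow the aspiration.
2. Beads weren't fully collected. Check that the plate sits properly on a matching magnet. For agarose, spin at about 1,000 g for a minute and avoid the loose pellet.
3. Beads stuck to the plastic. Check that the wash contains its detergent, typically 0.05 to 0.1% Tween 20 or NP-40, and use low-binding plates.

To tell these apart, wash a few wells of beads alone and save the discarded liquid. Put it on a magnet or spin it down. A pellet points to the first two causes, while smeared walls or tips point to the third.

Then repeat with fresh beads, testing the positive control before committing samples. Extra PCR cycles won't recover what was lost. If the pellets hold but yields stay low, amplify diluted input library to check the library and PCR reagents.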